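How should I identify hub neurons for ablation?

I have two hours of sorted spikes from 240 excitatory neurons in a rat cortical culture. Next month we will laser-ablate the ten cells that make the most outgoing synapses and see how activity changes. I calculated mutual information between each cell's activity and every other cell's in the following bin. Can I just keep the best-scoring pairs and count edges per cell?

Check those edges before counting. Mutual information also rewards predicting silence, so your hubs could owe their rank to anticorrelated, mostly unconnected partners, even among excitatory cells. Split the top scores by lagged correlation sign, discard negative pairs, then reset the threshold and recount. This can matter more than correcting for background coordination.

Real synapses can look negative at the wrong lag. If timing is precise and delays vary, first scan lags in roughly 1 ms bins and take each sign at the cross-correlation peak. That combination is untested, so simulate it before ablating anything.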